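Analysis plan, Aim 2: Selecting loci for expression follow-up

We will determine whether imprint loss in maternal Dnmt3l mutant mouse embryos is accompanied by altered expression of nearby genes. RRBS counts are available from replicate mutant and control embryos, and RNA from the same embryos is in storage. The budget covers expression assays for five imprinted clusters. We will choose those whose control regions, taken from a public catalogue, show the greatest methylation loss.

Ranking conventionally uses only CpGs within catalogued intervals. Because those intervals may divide or cut short the true region, a strongly affected cluster could lose most of its data and miss the shortlist. Boundary review will therefore precede ranking.

Following genome-wide testing (at least 20 reads per sample, a difference of at least 25 points, q ≤ 0.01), all covered CpGs will be plotted across each locus, its gaps and 2 kb flanks. Intervals will be merged or lengthened only through adjoining CpGs showing approximately 50% methylation in controls and severe loss across mutant replicates. No locus will be excluded for poor coverage before this review.

Boundaries will then be fixed. Each score will be the mean of 100 × methylated/total reads over all CpGs meeting the depth threshold, irrespective of significance. Clusters will be ranked by control minus mutant score, with ranks, scores and CpG counts reported under both definitions.

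The procedure has limited validation and can inflate differences. Any revision that alters the shortlist will be confirmed in separate embryos before assays are ordered.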